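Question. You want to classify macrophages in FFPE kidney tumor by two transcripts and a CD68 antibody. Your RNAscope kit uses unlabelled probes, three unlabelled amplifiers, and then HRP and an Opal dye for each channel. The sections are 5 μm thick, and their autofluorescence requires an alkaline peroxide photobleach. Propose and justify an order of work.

Model answer. Some part of this assay must face harsh chemistry, and seemingly delicate parts often persist in detectable amounts. Abundant ubiquitin linked to cysteine, for example, remains identifiable by mass spectrometry after boiling, provided that reducing agents are omitted.

Which part persists must be learned by experience. Here, limited evidence favours the finished amplification trees. Bleaching before hybridization impairs staining, probably through RNA breakdown, and would misclassify macrophages as negative. Bleaching last endangers the dyes.

Therefore pretreat, hybridize and apply AMP1–3, then bleach before adding any HRP. Give 30 minutes of white light in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS. Rinse thoroughly, develop both channels, and finish with CD68.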